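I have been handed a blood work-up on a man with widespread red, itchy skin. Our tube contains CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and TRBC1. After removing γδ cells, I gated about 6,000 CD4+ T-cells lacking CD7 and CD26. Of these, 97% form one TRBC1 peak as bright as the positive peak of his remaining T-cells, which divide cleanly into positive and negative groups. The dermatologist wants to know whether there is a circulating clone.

I should report this population as TRBC1-restricted, which supports a clone, using the tube I already have.

I would hesitate if the peak lay between the negative and positive positions. When TRBC1 is stained alone, dim subsets are a common artefact, even in benign blood. I would have to call such a subset indeterminate until it had been gated on other markers and tested with TRBC1 and TRBC2 together, or by an independent clonality assay.

These cells, however, are as bright as his normal positive cells, so there is no doubt about which side of the boundary they belong on. I selected them by loss of CD7 and CD26, so my gate did not create their uniformity. I have far more than the 200 events needed, the background shows that the stain worked, and 97% is well above the 85% threshold.

I will write: "A CD4+ population lacking CD7 and CD26 shows TRBC1 restriction, consistent with a T-cell clone." I will add its share of lymphocytes and ask for correlation with the skin findings.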